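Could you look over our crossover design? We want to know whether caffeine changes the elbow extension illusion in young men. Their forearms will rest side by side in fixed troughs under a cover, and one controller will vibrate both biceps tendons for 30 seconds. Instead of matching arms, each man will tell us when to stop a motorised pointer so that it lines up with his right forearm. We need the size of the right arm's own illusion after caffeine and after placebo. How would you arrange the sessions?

Remount the left trough first. Swing it outward until the left forearm is perpendicular to the right, with its elevation unchanged.

A pointer seems to take the left arm out of the task, but that arm still affects the answer. When hidden forearms lie still and parallel, vibrating the left biceps as well reduces the right arm's illusion by about 2–3°, roughly a fifth. You would be testing caffeine on a response involving both arms. Turning the left forearm removes most of its influence, although a little may remain.

At each session, record an unvibrated judgement, start the vibrators, and record another at 30 seconds. The shift towards extension is the illusion. Subtract each man's placebo illusion from his caffeine illusion.

The effect is known with a pointer moved by an experimenter. If you need its size with your motorised one, wire a separate left switch and compare on with off in the parallel posture, always vibrating the right arm. Give each man randomised, rested trials, and recruit enough men to resolve 2°. For the crossover itself, lock the left trough outward on both days.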